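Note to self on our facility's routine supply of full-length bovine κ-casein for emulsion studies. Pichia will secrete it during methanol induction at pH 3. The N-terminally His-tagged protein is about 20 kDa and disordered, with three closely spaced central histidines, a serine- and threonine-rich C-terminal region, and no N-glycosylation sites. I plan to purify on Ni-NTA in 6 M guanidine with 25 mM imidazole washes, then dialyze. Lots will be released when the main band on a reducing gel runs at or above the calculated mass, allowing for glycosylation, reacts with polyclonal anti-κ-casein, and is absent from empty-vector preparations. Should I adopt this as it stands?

I need full-length protein, so the question is whether anything shorter could pass my release tests. The empty-vector comparison and polyclonal antibody deal with host contaminants, and guanidine should strip away noncovalent partners. But a κ-casein fragment would also be immunoreactive and absent from the control. That leaves nickel binding as my evidence for the N-terminus and gel mobility as my evidence for length.

Fragments are a realistic prospect. A disordered chain will spend days in culture, and although pH 3 suppresses many proteases, it favors aspartic ones. κ-Casein is famously sensitive to that class around Phe105–Met106. A cut there would leave tagged para-κ-casein of roughly 13 kDa, which my gel would probably catch.

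Other cuts are harder to see. Cleavage upstream of the three central histidines would remove the tag but leave a cluster that, fully exposed in guanidine, might hold on to nickel through 25 mM imidazole. That fragment would retain the serine- and threonine-rich region, which Pichia can O-mannosylate. Having no N-glycosylation sites therefore does not protect me, and since caseins already migrate anomalously slowly, a 14 kDa backbone could plausibly run at 20 kDa or more. Its retention on the column is a guess, but a protein trimmed at the C-terminus would keep the real tag and could pass just as easily. Stronger washes or an anti-His blot would thus close only part of the gap.

Either loss matters for emulsions, because κ-casein's behavior depends on a relatively hydrophobic N-terminal region joined to a hydrophilic tail. I could supply consistent-looking lots with the wrong interfacial properties.

The risk of releasing a fragment as full-length is substantial enough that I won't adopt these criteria. I will keep the purification provisionally and require intact-mass analysis of reduced protein, with mannosidase treatment if needed, showing that the complete chain dominates each lot.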